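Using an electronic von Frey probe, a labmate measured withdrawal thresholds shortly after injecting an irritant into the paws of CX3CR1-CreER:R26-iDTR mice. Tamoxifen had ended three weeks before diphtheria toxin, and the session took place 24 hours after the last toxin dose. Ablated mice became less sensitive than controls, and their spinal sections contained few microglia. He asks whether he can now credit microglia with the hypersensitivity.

Most people would first seek confirmation in a reduced second formalin phase with an intact first, but macrophage depletion can produce that too. Dorsal root ganglion macrophages die despite the three-week interval, so his session probably lacked both cell types. He should inject and probe on day 3 after toxin, when ganglion numbers are restored and spinal microglia remain depleted. Staining those animals' ganglia and paw skin alongside their cords will check selectivity. That check matters because the timing evidence is sparse, and its use with von Frey testing is an extrapolation.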